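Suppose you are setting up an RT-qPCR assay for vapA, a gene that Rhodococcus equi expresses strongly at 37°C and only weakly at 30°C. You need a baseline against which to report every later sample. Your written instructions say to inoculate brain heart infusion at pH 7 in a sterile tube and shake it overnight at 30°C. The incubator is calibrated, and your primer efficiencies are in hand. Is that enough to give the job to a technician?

It needs one more word, and the word is "glass." Your technician may well reach for disposable plastic, and some plastic tubes switch vapA on even at 30°C. The baseline can rise by tens of times, so a contrast of a hundredfold or more looks like a few fold. Reference genes cannot correct this, because the extra transcript is really there.

So specify glass for every growth vessel, starters included. Grow three independent cultures at 30°C with matched glass controls at 37°C, harvest at the same growth phase, and confirm that the pH has not fallen. Look for a difference on the order of a hundredfold.

Could you just buy another brand? That guarantees nothing, since several polymers do this, and even lots of one product differ. If you must use plastic, run several tubes from each lot beside glass at 30°C, with equal fill and shaking, and keep only lots that agree within replicate variation. The evidence is narrow and the mechanism unknown, so that comparison is how you learn what your own tubes do.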